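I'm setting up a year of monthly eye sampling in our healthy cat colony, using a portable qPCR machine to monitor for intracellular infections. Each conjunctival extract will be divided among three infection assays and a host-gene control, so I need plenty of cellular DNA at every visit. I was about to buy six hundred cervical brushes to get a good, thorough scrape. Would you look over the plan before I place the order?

Plan around small flocked swabs instead. Despite feeling gentler, they typically put severalfold more host DNA into the PCR from healthy cat eyes, worth two or three cycles. A thorough scrape achieves little if the head fits poorly or fails to carry and release its cells.

Evidence across products is limited, so buy a few of each first. At baseline, toss a coin for which eye gets the swab, brush the other, and run both through your portable workflow. If within-cat host Ct differences favour the swab, use it all year. Better infection detection would need separate confirmation.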